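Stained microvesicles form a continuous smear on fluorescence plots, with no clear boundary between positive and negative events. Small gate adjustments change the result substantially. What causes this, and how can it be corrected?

Most likely there is no boundary to find. Microvesicles vary widely in size and often carry only a few copies of an antigen, so their fluorescence runs continuously into the instrument's noise. Your gate cuts through a crowded region, which is why small movements matter so much.

Three correctable problems can make this worse, and you can check them in one session:

- Free or aggregated stain is the likeliest. Run stain in buffer alone at the same final concentration. If it smears too, spin antibodies at about 17,000 × g for 10 minutes, titrate down, and dilute after staining or clean up by size exclusion. Lipophilic dyes such as PKH are particularly prone to forming particles.
- Coincidence makes several vesicles register as one brighter event. Run twofold dilutions of the stained sample at the lowest flow rate, and work where counts fall proportionally while median fluorescence stays constant.
- Nonspecific binding or non-vesicle material can add dim events. Antibodies can stain vesicles above isotype even when the antigen is absent. For culture-derived samples, use the same antibody on equal amounts of identically processed vesicles from antigen-negative cells, and reduce antibody or add blocking if these shift. If they still match your sample, you haven't detected specific staining. Events surviving 0.1% Triton X-100 are probably not vesicles and call for a cleaner prep.

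If those checks pass, the smear is real. Improve separation with a bright fluorophore such as PE or APC, optimised detector gain and a small panel with little spillover.

Then set the gate by a fixed rule, such as the 99.9th percentile of your stained antigen-negative vesicles, and apply it with identical settings throughout. Unstained or isotype controls alone can put it too low. Plasma and urine usually have no matched negative vesicles, so use your other controls and treat dim positives as provisional. Report positive events per microlitre and their median fluorescence, since percentages depend heavily on background counts. Calibrating with MESF beads lets you use the same threshold on different days, and shifting the gate slightly either way shows whether your group differences hold.

If the marker remains too dim, compare the median shift of the whole population, or use bead capture, which sums the signal from many vesicles at the cost of single-vesicle counts. Keep the antigen-negative control either way, and with beads, also test each antibody on blocked, vesicle-free beads.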